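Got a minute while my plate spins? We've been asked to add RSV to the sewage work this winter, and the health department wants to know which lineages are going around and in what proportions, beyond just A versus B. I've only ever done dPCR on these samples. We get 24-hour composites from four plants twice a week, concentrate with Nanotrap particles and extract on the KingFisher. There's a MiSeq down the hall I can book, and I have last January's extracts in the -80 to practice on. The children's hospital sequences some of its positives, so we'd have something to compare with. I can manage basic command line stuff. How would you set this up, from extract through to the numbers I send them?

I'd use tiled amplicon sequencing and Freyja, piloting on January's extracts.

1. Quantify RSV A and B by dPCR and start with the strongest extracts.
2. Make cDNA and amplify with the ARTIC RSV A and B schemes (400 bp, two pools each, about 35 cycles). Include blanks and a known lineage mixture.
3. Run 2 × 250, aiming for 500,000 read pairs per sample.
4. Align to both of Freyja's RSV references, trim primers with iVar, and demix each subtype with its own barcodes.
5. Weight lineage proportions by each subtype's dPCR share, and compare with the hospital's genomes using Nextclade names. Freyja's single barcode per lineage can shift abundance between close relatives even at good depth. If those splits disagree, pool them or try WEPP, which fits individual genomes from the subtype's tree, then sums by lineage.

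Report fortnightly by plant, initially requiring 70% of the genome at 20× and flagging lineages below 5% as tentative. If coverage or duplicate agreement is poor, concentrate more sewage.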